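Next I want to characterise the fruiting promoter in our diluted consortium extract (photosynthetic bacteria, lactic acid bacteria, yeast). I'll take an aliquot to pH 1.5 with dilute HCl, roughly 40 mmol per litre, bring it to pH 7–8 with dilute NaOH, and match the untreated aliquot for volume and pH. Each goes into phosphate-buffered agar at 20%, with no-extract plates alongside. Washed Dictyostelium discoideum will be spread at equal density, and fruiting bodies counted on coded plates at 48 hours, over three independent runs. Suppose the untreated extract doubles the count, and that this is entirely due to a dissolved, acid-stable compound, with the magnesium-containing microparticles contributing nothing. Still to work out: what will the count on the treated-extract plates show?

Taking the extract to pH 1.5 should dissolve acid-soluble mineral particles and destroy acid-labile components, while an acid-stable solute comes through neutralisation intact. Here the particles contribute nothing, and matching the volumes keeps the active compound at the same dose in both aliquots.

The treatment does leave salt behind, so could that shift fruiting by itself? About 40 mM HCl, neutralised with NaOH, gives about 40 mM NaCl. At 20% in the agar, that becomes roughly 8 mM. Dictyostelium develops well in ordinary buffers containing a few tens of millimolar salts, and substantial inhibition would need considerably more. An extra 8 mM is too little to erase or mimic a twofold effect, and the phosphate buffer will hold the plates at the same pH.

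The treated-extract plates should therefore show about twice the no-extract count at 48 hours, matching the untreated extract within the scatter of the three runs. That is the expected result for a promoter that survives acid and does not depend on the microparticles.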